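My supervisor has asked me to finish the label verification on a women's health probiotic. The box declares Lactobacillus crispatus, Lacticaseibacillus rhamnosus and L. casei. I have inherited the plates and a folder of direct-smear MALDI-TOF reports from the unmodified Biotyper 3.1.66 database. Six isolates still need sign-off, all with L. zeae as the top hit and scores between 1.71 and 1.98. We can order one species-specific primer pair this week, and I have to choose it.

I should order the L. rhamnosus pair, making sure it is known to exclude both L. zeae and L. casei. For supplement colonies run this way, a weak L. zeae hit points most often to L. rhamnosus, and the box lists that species too.

The argument for L. casei primers is that its lone library entry could easily be missed, whereas a species with thirteen entries ought to be recognized. But the number of entries is no assurance. Similar protein profiles, uneven smears and missing commercial strains might all contribute, though the cause is unproven.

While waiting, I will look through the runner-up matches and repeat the spots with 70% formic acid. For the PCR, I need L. rhamnosus DNA as a positive control and L. casei, L. zeae and L. paracasei as negatives. Positives will go for 16S sequencing as independent support. Negatives with amplifiable DNA will need L. casei and L. paracasei assays, then housekeeping gene sequencing if unresolved.

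This expectation has only one laboratory behind it, so sign-off waits for my own confirmation.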